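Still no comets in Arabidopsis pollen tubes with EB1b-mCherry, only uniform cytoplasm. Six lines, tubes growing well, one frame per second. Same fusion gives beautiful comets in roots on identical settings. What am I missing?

My best bet is the marker itself, since EB1 fusions can stay diffuse in Arabidopsis pollen. That varies between labs, and excess fusion can also hide comets, especially if all six lines use LAT52, so I'd check in this order:

1. Try the dimmest tubes of your weakest line, adjusting exposure so that nothing saturates. Comets there would point to expression level, and the lasting fix is a weaker promoter that works in pollen, such as UBQ10.
2. Focus on the cortex against the coverslip, in the shank at least 20 µm behind the tip. The apex has few microtubules, and a midplane view is mostly free protein. TIRF or variable angle illumination cuts that background best, with spinning disc next.
3. Check that there are growing ends to see. Shank microtubules are bundled and may be less dynamic than those in roots, so also search just behind the apex. Anti-β-tubulin staining will show whether the array is present.

One frame per second is fine. Before cloning anything, subtract the temporal median from your existing movies and make kymographs along the cortex. Faint comets give diagonal streaks at roughly 5 µm per minute, much slower than streaming.

If there's still nothing, switch to the MAP4 microtubule-binding domain, as LAT52::mCherry-MBD. It labels whole microtubules, so you'd track ends rather than comets. MBD can bundle microtubules or alter dynamics, so choose a moderately bright line with normal germination, growth and fertility, and compare it with immunostained wild type. Tagged tubulins are often diffuse in pollen too, but N-terminal mScarlet fusions of TUB4 or TUB9 can work in tubes as an alternative or cross-check.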